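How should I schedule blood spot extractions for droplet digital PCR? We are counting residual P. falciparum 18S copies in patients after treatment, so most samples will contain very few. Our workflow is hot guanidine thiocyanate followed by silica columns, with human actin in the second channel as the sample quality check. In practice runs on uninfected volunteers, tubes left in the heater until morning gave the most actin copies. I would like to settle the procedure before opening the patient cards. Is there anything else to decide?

**Best answer:** Set lysis to one hour, and choose your conditions by parasite copies. Uninfected blood cannot tell you how well parasite DNA is recovered. A night at 65 °C in this buffer can raise the human yield while leaving sparse Plasmodium DNA undetectable. Droplets only count what reaches the eluate, so a patient who still carries parasites could appear to have cleared them. Dividing by actin would make the underestimate worse.

Here is the procedure.

1. Mix the buffer to 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, pH 6.0–6.5. Measure the alcohol carefully, since too little can cost most of your parasite signal with hardly any effect on actin. Guanidine hydrochloride is not a substitute.
2. Give the spots one hour of shaking at 65 °C. Allow two if you also need a long product such as the roughly 2 kb kelch13 amplicon.
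3. Move directly to column binding, washing and elution. When the day is too short for all of that, keep the cards dry until tomorrow.
4. Extract a blank and a weak positive spot, around 2,000 parasites/mL, alongside each set. Establish its usual count yourself. If it drops out, repeat the set before calling anyone negative.
5. Evaluate any alteration against the one-hour version with three or more weak spots, each assayed in duplicate. Keeping volumes equal, divide the new parasite copy concentration by the reference concentration. On qPCR, the equivalent is about 2^(reference Ct − new Ct), assuming efficient amplification. Make the final decision in the assay you will report.

Support for this is limited to cultured parasites in a single laboratory, so use step 5 to verify it on your instrument and with patient material. The cause and onset of the loss are unknown, and it is not established for heavy infections or proteinase K digestion.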